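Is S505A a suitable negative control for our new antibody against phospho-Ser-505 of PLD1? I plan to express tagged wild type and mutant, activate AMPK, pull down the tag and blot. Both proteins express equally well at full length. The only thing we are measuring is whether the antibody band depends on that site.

Yes, use S505A. Alanine causes trouble when you ask whether phosphorylation raises PLD1 activity, because it reportedly abolishes basal lipase activity, making a lost response uninterpretable. For that question you would use S505Q, which preserves resting activity.

Your readout is antibody binding, so the control only has to be present and lack the phosphorylatable serine. Yours meets both requirements. Run the blot as planned, probe for the tag to confirm equal recovery, and include phosphatase-treated wild type to show that binding requires the phosphate itself.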